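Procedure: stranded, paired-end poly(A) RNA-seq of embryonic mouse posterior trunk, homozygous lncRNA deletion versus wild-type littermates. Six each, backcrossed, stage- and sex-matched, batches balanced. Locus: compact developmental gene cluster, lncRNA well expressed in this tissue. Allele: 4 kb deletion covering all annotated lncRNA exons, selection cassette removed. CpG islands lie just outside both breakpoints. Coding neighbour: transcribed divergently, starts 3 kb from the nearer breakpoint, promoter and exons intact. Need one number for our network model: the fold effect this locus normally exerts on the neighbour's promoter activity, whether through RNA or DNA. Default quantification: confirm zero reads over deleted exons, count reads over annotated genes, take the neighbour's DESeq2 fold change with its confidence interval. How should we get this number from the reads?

The replication, matching and backcrossing deal with the usual biological confounders, and cassette removal excludes interference from a foreign promoter. The deletion cannot separate RNA from DNA effects, but the model does not require that.

The harder issue is whether the neighbour's count represents its promoter. A gene count includes any polyadenylated RNA overlapping its exons on the correct strand, wherever that RNA began. Zero reads over the deleted exons confirms that the sequence is gone, but transcription may continue around it, since both CpG islands survive as potential promoters.

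Transcription in the old lncRNA direction heads away from the neighbour and would not be counted. Either island, however, could also fire towards it. The far island has moved from roughly 7 kb to 3 kb away, and any termination signals in the intervening 4 kb have been lost. A transcript that formerly ended there could now run or splice into the neighbour and use its poly(A) site. Neither strandedness nor poly(A) selection would exclude it.

Such RNA could mimic derepression or conceal a real loss of activation. Because it would occur in every mutant, DESeq2 could give a tight interval around an effect created by the new junction. This is only a risk so far, but counting annotated genes cannot reveal it, whereas the existing reads can.

I would therefore make the estimate conditional on transcript origin. Align to references including the deletion junction, allow novel splicing, and compare genotypes on the neighbour's strand from the far island through the gene. Look for coverage across the 3 kb gap, splice junctions or mate pairs linking upstream sequence to its exons, and a first-exon fold change that disagrees with later exons. An empty gap alone is insufficient, because it may be spliced out.

If 5′ coverage is adequate and upstream contributions are negligible, report the DESeq2 wild-type/mutant ratio and interval as a steady-state proxy for promoter activity. If they are appreciable, withhold that number and quantify capped 5′ ends at the native start site, since shared exons cannot reliably identify the source. Even that ratio should then be labelled specific to this allele, because readthrough can itself interfere with the promoter.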